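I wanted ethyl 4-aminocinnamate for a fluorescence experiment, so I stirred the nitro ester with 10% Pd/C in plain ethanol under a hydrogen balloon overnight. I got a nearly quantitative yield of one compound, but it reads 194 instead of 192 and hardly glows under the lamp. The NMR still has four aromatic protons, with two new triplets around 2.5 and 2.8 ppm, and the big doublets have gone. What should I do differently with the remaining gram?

Switch to iron and ammonium chloride, which reduces the nitro group and leaves the alkene alone. Your hydrogenation reduced both, giving ethyl 3-(4-aminophenyl)propanoate. That explains the two extra mass units and the triplets, and the lost conjugation explains the weak fluorescence. Pd/C reduces cinnamates so readily that a shorter run is unlikely to be reliably selective.

For 1 g (4.5 mmol), use 1.3 g of fine iron powder and 1.2 g of ammonium chloride, about five equivalents each, in 20 mL of ethanol and 5 mL of water. Try 100 mg at the same ratios first. Stir vigorously at reflux and follow by TLC, expecting one to three hours. If it is sluggish, add a few drops of acetic acid to activate the iron.

Filter hot through Celite and wash thoroughly with warm ethyl acetate, because the sludge holds product. Keep the spent cake wet, as it can heat up in air. Concentrate the filtrate, partition between ethyl acetate and aqueous bicarbonate, then wash with brine, dry and evaporate. The theoretical yield is 0.86 g. If needed, run a short silica column in roughly 20 to 30% ethyl acetate in hexanes, which also removes iron residues.

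The best alternative is tin(II) chloride dihydrate, 5 g in 20 mL of ethanol at 70 °C for one to two hours. It also spares the alkene, but the tin salts make for a messier workup. Neutralize with bicarbonate and filter before extracting, avoiding prolonged contact with hydroxide, which would hydrolyze the ester.

You should see 192 by MS and the two vinyl doublets near 6.2 and 7.6 ppm in CDCl3, with a coupling of about 16 Hz. Keep the product and its solutions in the dark, since cinnamates photoisomerize, and recrystallize a portion from aqueous ethanol for the fluorescence work. Its brightness depends on the solvent, so trust the NMR even if the glow under the lamp is modest.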